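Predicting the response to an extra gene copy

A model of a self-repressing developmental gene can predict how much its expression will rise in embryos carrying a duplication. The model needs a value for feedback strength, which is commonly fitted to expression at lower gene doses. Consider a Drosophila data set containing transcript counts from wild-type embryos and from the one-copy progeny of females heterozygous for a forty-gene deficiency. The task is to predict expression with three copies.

The prediction depends on whether copy number alone explains the difference between the groups. Here the mothers also differ. A multigene deficiency can alter the egg and elevate zygotic expression, and the model will assign that elevation to feedback. It may then predict that a third copy is almost fully buffered when expression would actually rise appreciably.

Obtain the calibration data by crossing deficiency males to wild-type females of the control strain, with the reciprocal cross collected in parallel. For each direction, calculate

R = mean one-copy signal / mean two-copy signal.

The compensated fraction is 2R − 1, so any error in R is doubled. Bootstrap embryos to obtain intervals for both ratios and their difference. Fit feedback strength to the paternal-deficiency ratio, and carry its bootstrap values through to the three-copy prediction. Report the other ratio as a measure of the parental effect.

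Two-copy siblings from deficiency mothers are an adequate substitute control only if the maternal effect scales both classes equally. Few genotypes have been examined for this effect, so its size and sign must be measured for the deficiency in use.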